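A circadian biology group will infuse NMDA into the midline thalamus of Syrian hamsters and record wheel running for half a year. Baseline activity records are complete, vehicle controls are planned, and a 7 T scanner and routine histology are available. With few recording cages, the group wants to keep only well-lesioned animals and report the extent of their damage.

Overexcited tissue first swells, then loses neurons and gains glia. Swelling extends beyond the dying cells, so T2 brightness signals success while overstating damage roughly fivefold, too variably to correct. At 7 T it is clear and greatest at one hour, with almost none from vehicle. Glia take up cresyl violet, so routine low-power outlines miss about half the loss, and more after months. Selection therefore needs an early scan, and measurement needs a neuronal marker.

1. Take T2-weighted images at one hour, check the needle tip, and multiply summed bright area by slice spacing.
2. Exclude failures using a cutoff established against pilot histology, including vehicle animals.
3. After recording, immunostain 40 µm sections for NeuN.
4. From a random start, outline neuron-free tissue, including gliosis, on every fourth section. Multiply total area by 0.16 mm.
5. Add sections if the Gundersen-Jensen coefficient of error exceeds 7%, and compare spared volume with shams if tissue collapses.

These expectations come from rats, and reports conflict, so verify timing and staining in a few hamsters first.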